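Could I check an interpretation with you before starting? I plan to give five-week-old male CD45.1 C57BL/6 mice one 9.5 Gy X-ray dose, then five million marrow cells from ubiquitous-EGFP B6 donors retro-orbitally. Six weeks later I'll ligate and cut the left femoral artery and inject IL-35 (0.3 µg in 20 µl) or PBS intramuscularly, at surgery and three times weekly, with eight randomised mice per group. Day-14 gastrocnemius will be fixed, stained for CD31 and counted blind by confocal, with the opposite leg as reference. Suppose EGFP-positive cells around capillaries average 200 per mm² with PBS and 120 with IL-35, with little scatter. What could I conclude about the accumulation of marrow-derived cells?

A 9.5 Gy dose destroys most host blood-forming capacity in B6 mice, and five million cells is a generous graft, so by six weeks roughly 90% or more of circulating myeloid cells should be donor-derived. Could surviving host marrow supply cells you can't see? It will supply a few, but engraftment precedes randomised treatment, so both groups should be undercounted similarly. To explain 200 versus 120, the IL-35 mice would need about 40% lower chimerism, which is implausible here.

So you could conclude that IL-35 reduces the accumulation of marrow-derived cells around capillaries in ischaemic muscle by about 40% at day 14, whether through their entry, retention, proliferation or survival.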